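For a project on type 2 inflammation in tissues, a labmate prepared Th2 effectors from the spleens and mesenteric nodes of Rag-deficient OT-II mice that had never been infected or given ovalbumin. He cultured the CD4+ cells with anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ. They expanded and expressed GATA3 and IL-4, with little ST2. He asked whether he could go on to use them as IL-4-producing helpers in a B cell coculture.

Standard polarization has a drawback when the goal is to turn helminth-primed cells into tissue-like ones, because anti-CD3/CD28 gives fewer ST2+ cells than IL-2 plus IL-33 alone. His donors, however, had never encountered infection or their cognate antigen. Their naive T cells needed receptor stimulation and IL-4 to become Th2 cells at all, and would have done little in IL-2 and IL-33. He chose the right protocol, and low ST2 is no obstacle to his purpose. He should wash the cells and proceed with the coculture.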